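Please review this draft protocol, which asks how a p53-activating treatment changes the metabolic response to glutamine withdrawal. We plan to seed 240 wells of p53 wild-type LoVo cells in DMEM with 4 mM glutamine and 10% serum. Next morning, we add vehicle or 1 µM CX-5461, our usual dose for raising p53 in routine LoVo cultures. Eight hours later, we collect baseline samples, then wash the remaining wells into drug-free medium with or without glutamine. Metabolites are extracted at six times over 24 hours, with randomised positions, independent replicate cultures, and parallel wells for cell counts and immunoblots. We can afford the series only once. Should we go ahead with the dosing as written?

With only one series available, I need the treated cells to have raised p53 by the time glutamine is removed. CX-5461 does this through nucleolar stress and DNA damage, and the response could be weaker in starved cells, where ribosome synthesis and translation are already reduced. Here, though, the whole exposure takes place in 4 mM glutamine and 10% serum, at a dose that already works in routine cultures of this line. Eight hours is ample for a protein that normally turns over in tens of minutes to accumulate, so I see little to gain from a dose pilot.

Could washout erase the effect? The damage should not vanish with the free drug, and downstream changes such as cell-cycle arrest take time to reverse. Levels of p53 might still fall, particularly without glutamine, but the design asks how pretreatment changes the subsequent response. Any decline would be part of that response, and the parallel immunoblots will record it.

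I also wonder whether arrest or death could masquerade as metabolic change, since treated wells may hold fewer cells by the last harvest. The parallel counts allow normalisation and will reveal substantial loss, while the earlier extractions should show whether metabolic changes precede it. Baseline samples and glutamine-fed arms separate the effects of the drug and medium change from those of withdrawal. Serum will contribute some glutamine unless dialysed, but at 10% I estimate only tens of micromolar, a steep drop from 4 mM that is shared by both pretreatment groups.

Finally, CX-5461 has effects independent of p53. That would matter for a claim that p53 causes the metabolic differences, but the stated question concerns the treatment, for which vehicle is the right comparator.

I see little risk that this dosing will waste the series. I would go ahead with 1 µM for eight hours as written.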